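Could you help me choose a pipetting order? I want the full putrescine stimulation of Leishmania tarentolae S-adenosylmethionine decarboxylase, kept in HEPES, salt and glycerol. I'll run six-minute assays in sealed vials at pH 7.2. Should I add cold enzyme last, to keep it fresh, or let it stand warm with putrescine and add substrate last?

Your first option starts treatment and measurement together, so anything that develops gradually will be undercounted. Toxicologists meet this with some antibody-linked drugs, whose marrow injury in rats probably accumulates and is missed by a single-dose test. Your six minutes could be just as premature, making putrescine look like a minor regulator.

I'd take the second option. The related Trypanosoma brucei enzyme appears to activate slowly despite millimolar putrescine, and two hours at 37°C reportedly brings it to maximum without affecting basal activity. Yours may differ, so warm it with and without 4 mM putrescine, and start samples with substrate at intervals from zero to three hours. Use the earliest time on the plateau for both arms, and cut the wait if the basal rate drops, since that would inflate your ratio.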